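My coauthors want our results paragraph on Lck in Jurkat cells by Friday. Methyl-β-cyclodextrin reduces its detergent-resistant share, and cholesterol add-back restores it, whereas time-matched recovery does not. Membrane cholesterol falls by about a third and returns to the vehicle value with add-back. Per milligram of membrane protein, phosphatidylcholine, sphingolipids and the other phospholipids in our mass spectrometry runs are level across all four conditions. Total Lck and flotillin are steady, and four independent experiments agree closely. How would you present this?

Present it as evidence that cholesterol loss displaces Lck. I would hesitate if you had only a cholesterol assay and a rescue, because cyclodextrin can shift proteins while drawing out phosphatidylcholine and sphingolipids, even with bulk cholesterol unchanged. Reloading could then make up for a different deficit. Your mass spectrometry shows that those classes stayed level, so the usual interpretation holds and you can write now.

For each experiment, divide buoyant Lck by Lck summed across all fractions, and do likewise for flotillin. Show the four conditions with individual points, and compare them with the samples matched by experiment. Put the lipid amounts in the adjacent panel, where readers can see cholesterol return to baseline, and include the total protein blots.

Your paragraph can say, "Cholesterol depletion reduced the association of Lck with detergent-resistant membranes, and restoring cholesterol to control levels reversed the effect." Keep the claim to that association, since you have not tested signaling. The reagent's selectivity differs from lab to lab, so recheck it if you change the dose or cell line.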